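Immunologists trim peptides to find a short version that still stimulates T cells. Cutting to two residues before the binding core can weaken stimulation, and glycine padding only partly repairs it. The native flank possibly steadies the peptide on the molecule that displays it.

Malaria researchers substitute protein-coated beads for parasites when measuring antibody-driven engulfment. Antibody doses too low for beads can work well on live parasites, perhaps owing to their dense coat or to different handling. Keeping the recognised element does not guarantee keeping the response.

**Exercise**

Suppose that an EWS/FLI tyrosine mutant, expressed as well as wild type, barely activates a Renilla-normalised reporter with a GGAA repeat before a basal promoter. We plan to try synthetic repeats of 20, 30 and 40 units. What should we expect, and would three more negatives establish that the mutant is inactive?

**Solution**

Every construct omits the natural surroundings and any support they provide. The repeat resembles the peptide core or bead-bound protein, and extra units are like padding. Expect weak signals again, since changing length need not restore activity, but calling the mutant dead could be wrong.

Such a mutant can equal wild type when the repeat sits in its native promoter, possibly aided by adjacent factors, though this rests on one example. Run about 1.6 kb of NR0B1 promoter beside the same repeat allele alone, scoring each separately. Follow with depletion and rescue in Ewing cells, where activity may be only partial.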